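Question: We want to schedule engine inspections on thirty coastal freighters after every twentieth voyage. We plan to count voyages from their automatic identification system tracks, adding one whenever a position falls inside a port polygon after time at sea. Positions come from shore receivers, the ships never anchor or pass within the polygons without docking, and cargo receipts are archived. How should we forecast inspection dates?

Best answer: False arrivals are the usual fear, but your ships enter those polygons only to dock. Look instead at the all-or-nothing entry requirement, which silently discards genuine cases that can't meet it. Genome software does this when a fixed read-depth filter rejects a real deletion, possibly because coverage is uneven.

Here, a call with no received position would join two voyages, and inspections would fall late. Trawlers can lack an in-port record on roughly one trip in eight even when obliged to transmit. Your rate is unknown, so map reception gaps near ports before forecasting.

Where gaps matter, resolve them, since a warning flag adds no voyage to the count. Subtract from each gap the time needed to reach port and return to the next position. Count a call if the ship was inbound, reappears outbound and had time to stop, using thresholds tuned for that port. Confirm against cargo receipts, set boundaries by travel time to the berth, and forecast from the corrected voyages.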